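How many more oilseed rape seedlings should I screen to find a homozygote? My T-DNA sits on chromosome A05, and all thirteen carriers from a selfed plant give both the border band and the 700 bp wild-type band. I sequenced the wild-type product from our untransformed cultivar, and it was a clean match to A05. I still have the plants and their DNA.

This pattern can arise when both A05 alleles are interrupted and the primers, lacking their preferred template, amplify a same-sized C-genome homeolog. Your cultivar cannot reveal that, because its intact A05 wins the competition.

Before screening more, sequence the 700 bp band from those thirteen plants and inspect the bases distinguishing the copies. Consistent homeolog bases mark probable homozygotes, which should lose the band with more selective primers. If every read is A05, suspect an abnormal insertion and prefer another event, since chance alone gives thirteen hemizygotes only about 0.5% of the time.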